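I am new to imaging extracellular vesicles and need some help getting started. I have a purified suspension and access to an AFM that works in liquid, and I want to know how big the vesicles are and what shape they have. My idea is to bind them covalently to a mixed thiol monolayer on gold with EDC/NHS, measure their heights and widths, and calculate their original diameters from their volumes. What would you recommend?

Make the anchoring surface your first decision, because no later calculation can replace vesicles that ruptured or failed to bind. Monolayers mixing carboxyl and methyl groups can press vesicles flatter, collect fewer, and understate their diameters roughly twofold. Begin with poly-L-lysine-coated mica activated with glutaraldehyde, which tends to preserve them better despite its charge. Since direct evidence is scarce, size the same suspension by electron microscopy as well. If your AFM fields are nearly empty and the big vesicles are gone, change the surface rather than the formula.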